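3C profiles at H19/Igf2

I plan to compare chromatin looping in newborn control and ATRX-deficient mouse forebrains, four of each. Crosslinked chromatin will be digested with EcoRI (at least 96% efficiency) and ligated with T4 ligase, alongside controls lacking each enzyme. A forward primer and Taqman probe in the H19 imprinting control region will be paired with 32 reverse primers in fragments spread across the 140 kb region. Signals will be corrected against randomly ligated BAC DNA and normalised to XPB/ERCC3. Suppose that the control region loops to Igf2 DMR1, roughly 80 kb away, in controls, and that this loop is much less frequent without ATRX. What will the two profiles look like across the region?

Let's put distance from the bait on the horizontal axis. Neighbouring fragments collide and ligate often simply because they are tethered, and BAC correction leaves that in, since it corrects primer efficiency. Could this mimic our loop? Background would need to rise locally at 80 kb, whereas it normally falls with distance. With 32 primers, we can judge DMR1 against its neighbours.

We should also ask whether forebrain suits a method established on fairly uniform cell populations. It needs accessible nuclei and a contact common enough to survive averaging. Digestion of at least 96% supports the first. Mixed cell types and a mainly maternal loop will dilute the peak, but would have to reduce it to the local background to hide it, which is unlikely for an established loop at this distance.

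So we expect both profiles to be high beside the bait and to decay with distance. Controls should show a distinct local peak at DMR1, about 80 kb away, though it may be lower than the bait's immediate neighbours. Without ATRX, that peak should shrink toward the surrounding baseline, while the near-bait signal stays broadly similar.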